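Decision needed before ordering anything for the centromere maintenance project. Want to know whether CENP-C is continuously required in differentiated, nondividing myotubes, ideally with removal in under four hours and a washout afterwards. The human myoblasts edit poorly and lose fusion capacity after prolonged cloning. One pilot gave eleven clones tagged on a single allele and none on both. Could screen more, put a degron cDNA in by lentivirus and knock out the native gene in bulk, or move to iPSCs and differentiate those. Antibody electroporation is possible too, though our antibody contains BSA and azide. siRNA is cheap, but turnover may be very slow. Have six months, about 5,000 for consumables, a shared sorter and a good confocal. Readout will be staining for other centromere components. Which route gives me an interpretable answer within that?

I'd use the lentiviral degron cDNA with bulk knockout, which avoids cloning and should fit your budget. More screening risks losing fusion, the single-allele clones retain undegradable CENP-C, and iPSCs would probably consume all six months. Neither siRNA nor antibody electroporation gives you both rapid removal and a clean washout.

Choose AID2, since it generally reverses better than dTAG. Order guide-resistant CENP-C tagged with mAID and a fluorophore, OsTIR1(F74G) on a second vector, 5-Ph-IAA, Cas9 protein and two or three synthetic guides. Use promoters that stay active in myotubes, avoiding CMV. Transduce early-passage cells, sort once for low CENP-C expression, then nucleofect Cas9 ribonucleoproteins. Knockout is usually much more efficient than knock-in, and continued growth after native protein loss shows that the tagged version works.

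The main catch is fusion, because one unedited nucleus can supply native CENP-C to its neighbours. Even with 90% complete knockout, only about a third of ten-nucleus myotubes would be clean. Check editing by sequencing and blotting, repeat the nucleofection if needed, and score small myotubes with no remaining CENP-C antibody signal. BSA and azide are fine for staining.

After differentiation, try 1 µM 5-Ph-IAA and check centromeric loss at one, two and four hours. Then stain for CENP-A, CENP-T and CENP-I at four hours, one day and three to five days, since stable components may leave slowly. Compare with vehicle and ligand-treated TIR1-only cells, using EdU to exclude cycling cells, across three differentiations. Sample 24 and 48 hours after washout. Recovery needs new synthesis and loading, so confirm that CENP-C itself returns.

Allow two months for constructs and pools, one for validation and three for experiments. Test the guides while the vectors are being made. If knockout stays poor, analyse mononucleated, myosin-positive cells, which avoids protein sharing. If passaging destroys fusion, move the same reagents into an immortalized human myoblast line.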